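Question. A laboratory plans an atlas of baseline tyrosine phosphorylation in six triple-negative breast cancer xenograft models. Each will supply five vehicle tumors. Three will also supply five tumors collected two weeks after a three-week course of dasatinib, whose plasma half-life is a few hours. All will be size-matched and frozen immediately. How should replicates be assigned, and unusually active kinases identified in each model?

Model answer. Some candidate baseline samples have a history of prolonged treatment, and their only claim to being normal is that the drug has left the circulation. Tissue need not return to its starting state as quickly as plasma empties. Wherever it lags, pooling formerly treated with untreated samples builds treatment history into the baseline.

Here pooling would probably lower Src family signals in three models and inflate their variance. It would also pull down the cohort mean, making the other three look unusually active. A difference in dosing would be published as a difference in tumor biology.

Following weeks of dasatinib, phosphorylation of Src family kinases, their substrates and other targets such as DDR1 can remain reduced for one to three weeks. The mechanism is unknown and the duration poorly mapped, so a two-week gap cannot qualify a tumor as untreated. Nor can an unremarkable RNA profile.

The atlas therefore has five replicates per model, all vehicle. For each model, select sites elevated more than 1.5-fold over the vehicle cohort mean and run kinase enrichment on them, treating the hits as hypotheses. Analyze the dasatinib tumors separately, as log2(treated intensity / mean vehicle intensity) within their own model, and exclude them from every baseline average.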